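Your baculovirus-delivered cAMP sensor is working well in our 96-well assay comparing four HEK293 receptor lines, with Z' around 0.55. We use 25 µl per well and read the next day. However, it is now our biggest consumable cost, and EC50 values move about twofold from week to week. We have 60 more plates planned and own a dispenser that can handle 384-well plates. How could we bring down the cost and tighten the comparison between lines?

I'd move to 384-well plates and put all four lines on every plate. Start with 8,000 to 12,000 cells and about 6 µl of virus per well, which cuts virus cost roughly fourfold and could turn your 60 plates into 15.

First, spend one plate titrating 2, 4, 6 and 8 µl on each line, with vehicle and maximal agonist controls. Take the lowest dose that holds Z' near 0.5 without shifting EC50. Mix virus with suspended cells before dispensing for even transduction, and try 2 mM sodium butyrate if you don't already use it, checking that it doesn't alter receptor responses. If your reader struggles, half-area 96-well plates still halve the cost.

Twofold weekly EC50 drift is ordinary, and shared plates should cancel much of it. Freeze assay-ready aliquots of each line, reserve one virus lot, and fix the transduction time, read time and temperature. Run ten-point curves from one fresh dilution series, with forskolin controls and buffer in the edge wells. Then report each line's log EC50 difference from a reference line on that plate, across at least three days.

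Stable sensor lines would eliminate the virus, but making and validating four only pays if the work continues well beyond these plates.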